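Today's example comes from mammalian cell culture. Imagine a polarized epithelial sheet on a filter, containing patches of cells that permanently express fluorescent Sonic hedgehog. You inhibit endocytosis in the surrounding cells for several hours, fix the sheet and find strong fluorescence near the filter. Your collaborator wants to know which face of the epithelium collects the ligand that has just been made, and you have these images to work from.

Ask yourselves how old that fluorescence is. The patches have been secreting since plating, and the tag carries no date. You may be seeing old ligand that moved, or an effect of days of accumulated dose.

In fly wing discs, this distinction changes the answer. Block uptake after constitutive expression and Hedgehog coats basal membranes. Begin expression with the block and you get puncta, biased apically, with no basal coat. We cannot assume that polarity for mammalian cells, but we have good reason to test both histories.

First, and above all, make the ligand inducible and switch it on as the block takes effect. Flies allow this with Gal80ts, shibire-ts and one shift from 18°C to 32°C. In culture you might use doxycycline for induction. Mark the producers and keep their endocytosis working. Prepare uninduced, unblocked and permanently expressing sheets alongside, and maintain inhibition right up to fixation.

Second, image from the filter to above the apical surface, every half micron. Look at side views before selecting any plane.

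Third, choose brightness and volume thresholds that reject almost everything in uninduced sheets. Try a minimum of 0.03 cubic microns. Should you find a continuous film, particle counting will be unreliable.

Fourth, find each particle's shortest three-dimensional distance to a producer. Convert each sheet's binned counts to fractions of its total before averaging. Compare medians, 90th percentiles and the share within any responding zone, sheet by sheet.

Fifth, examine the puncta against phalloidin and Patched in orthogonal sections. With effective inhibition, nearly all should lie at the surface. If the induced sheets show a basal coat, test your promoter for leakiness.

You will then know where tagged, induced ligand collects. How it travelled is a further question, and fixation may have destroyed fine protrusions that carried it.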